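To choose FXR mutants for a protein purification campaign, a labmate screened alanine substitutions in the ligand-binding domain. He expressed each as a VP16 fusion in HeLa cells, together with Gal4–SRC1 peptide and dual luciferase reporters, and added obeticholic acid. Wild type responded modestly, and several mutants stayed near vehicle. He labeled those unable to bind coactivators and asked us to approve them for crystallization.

The selection should wait until the screen has been checked with cotransfected RXR. Gal4 removes the need for RXR in DNA binding, but FXR may still depend on its partner for efficient recruitment. Without it, SRC1 responses in HeLa cells can be feeble even with obeticholic acid. When wild type barely clears vehicle, a mild defect looks like complete loss, and months could go into the wrong proteins.

He should first establish the response with wild type. Each well of a 96-well plate needs 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng Gal4–coactivator and 1 ng Renilla, omitting the last if his Gal4 vector provides it. To this he adds RXRα with no Gal4 or VP16 attached. About 5 ng is a starting guess taken from transactivation work, so he should bracket it, include wells with none, and top up with empty vector.

He should do this for both SRC1 and PGC-1α, applying vehicle, obeticholic acid and a weak agonist 24 hours after transfection and measuring 24 hours later. Induction equals (firefly/Renilla with ligand) ÷ (firefly/Renilla with vehicle), always within one plasmid mix. The vehicle ratios deserve their own plot, because RXR could alter the denominator.

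Next he should rescreen every mutant at one RXR dose, the lowest at which wild type responds clearly and consistently. Wells containing RXR and empty VP16 will show whether the signal needs FXR. Both coactivators belong in the rescreen, since a substitution can weaken SRC1 recruitment yet spare PGC-1α.

Finally, any mutant that remains silent should be tested as a VP16 fusion against Gal4–RXR, because it may have lost dimerization. His labels should describe recruitment with RXR present, as RXR might contribute coactivator contacts of its own.

The basis for this advice covers few constructs and one cell line, and scarce endogenous RXR is only the likely cause. His wild-type titration will show whether it applies.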